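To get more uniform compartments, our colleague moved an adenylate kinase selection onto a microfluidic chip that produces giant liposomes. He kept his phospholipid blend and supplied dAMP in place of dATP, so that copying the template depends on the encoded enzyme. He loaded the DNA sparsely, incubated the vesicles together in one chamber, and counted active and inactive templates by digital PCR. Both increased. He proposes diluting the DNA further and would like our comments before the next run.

Further dilution helps if the two templates occupy the same vesicle. It cannot keep a nucleotide inside the vesicle that made it. Chip-made liposomes still have bilayers facing a shared solution, and even charged products may escape to support replication elsewhere. His run cannot distinguish these explanations, so the priority is to keep the genotypes apart during production and try a tighter membrane.

1. Prepare a blend with about 30 mol% cholesterol, reducing the phospholipids proportionally. A starting recipe is DOPC, DOPE, DOPG, cardiolipin and cholesterol at 35, 25.2, 8.4, 1.4 and 30 mol%. Retain the cholesterol-free blend for comparison.

2. Produce active and inactive vesicles in separate runs through clean channels. Set up one chamber for each population and a third containing equal amounts of both, all with DNase in the outer solution. Any freezing and thawing must be finished before mixing.

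3. Sample at the beginning and end, inactivating the DNase before opening the vesicles. Digital PCR gives each template's amplification directly as A = final copies/initial copies, corrected for sample volume and dilution.

4. Compare the inactive template's A between chambers. An increase in the presence of producers indicates cross-feeding. Calculate enrichment from the shared chamber as A_active/A_inactive.

5. Repeat with independent preparations of both blends. Take forward the one that enriches best while returning sufficient active DNA. If inactive vesicles still benefit heavily, try a larger outer volume or sequester the escaped product, then measure again.

6. Return to premixed DNA. If enrichment now worsens, co-encapsulation is likely and his proposed dilution is appropriate. Allow several rounds, each improving the active-to-inactive ratio by about the enrichment factor.

The cholesterol figure comes from limited experience with another kinase in freeze-thawed liposomes, where leakage is inferred and protection is incomplete. Chip-made membranes may behave differently, so his three chambers should settle the choice.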